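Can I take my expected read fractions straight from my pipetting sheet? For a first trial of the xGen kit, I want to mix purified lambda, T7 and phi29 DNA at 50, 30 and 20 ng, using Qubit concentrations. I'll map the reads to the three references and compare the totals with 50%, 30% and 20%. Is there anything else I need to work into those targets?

Those targets are right, and you can use them as they stand.

The thing to look for in a phage mixture is a member with heavily modified DNA. T4 is the familiar case, because its cytosines are hydroxymethylated and carry glucose. When it is measured into a pool by Qubit, single-stranded ligation gives it about twice to three and a half times the share on the sheet, and everyone else's percentage falls accordingly. With T4 present, you would compare NanoDrop and Qubit readings of the stock and allow for extra reads.

Your list contains only lambda, T7 and phi29. All three have ordinary double-stranded DNA, and such genomes keep their Qubit-based proportions with both xGen and SSLR. There is nothing for a correction factor to correct, and you don't need a second instrument to set the targets.

Each expected fraction is simply that genome's mass divided by the 100 ng total. Pool by Qubit, make the library, and compare your counts with 50%, 30% and 20%.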